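Laboratory stocks bring properties of their own, which we readily credit to our experiments. Biochemists make a protein in E. coli and assume that it carries no phosphate. It can emerge already phosphorylated, probably by bacterial enzymes, so the kinase they add afterwards gets credit for work it never did.

In worms, the background hides something. The stock ceh-17 mutant sleeps roughly normally around moulting, making the gene look dispensable. Cross it to wild type to replace its background, and a sleep deficit appears. Both errors begin with an unexamined stock.

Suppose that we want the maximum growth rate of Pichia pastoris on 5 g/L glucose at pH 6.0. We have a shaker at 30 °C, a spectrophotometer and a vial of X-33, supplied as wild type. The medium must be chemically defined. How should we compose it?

Any recipe assumes things about what the strain can make, and a domesticated stock may have lost more than its catalogue admits. Like the worm, X-33 carries unadvertised mutations. Its His4 enzyme has glycine in place of cysteine 557, so it grows slowly without histidine. Omit amino acids, and we underestimate what glucose can support.

So use buffered yeast nitrogen base with biotin, and add 40 mg/L filter-sterilized histidine from the preculture onward. Take the slope of ln(OD) from hourly readings, and confirm that 80 mg/L is no faster. If the number must represent wild type, use Y-11430 (CBS7435), because X-33 also inherits over 70 other mutations from GS115.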